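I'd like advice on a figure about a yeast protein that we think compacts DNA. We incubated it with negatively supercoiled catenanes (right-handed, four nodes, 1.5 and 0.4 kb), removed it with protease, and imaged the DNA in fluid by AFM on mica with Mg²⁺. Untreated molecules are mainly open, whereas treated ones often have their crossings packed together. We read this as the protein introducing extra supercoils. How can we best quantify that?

First rule out nicking by your protein or a contaminant, since losing supercoils could give you these very images.

Your untreated DNA probably looks open because most of its plectonemes disappear upon adsorption with magnesium, even though its linking deficit remains. That deficit counters the positive writhe that right-handed catenation imposes. Break one strand and the bigger ring is free to curl into a positive loop within the smaller, packing the crossings together.

Add a catenane sample treated only with a nicking enzyme. Also prepare an unlinked plasmid three ways: supercoiled, nicked and protein-treated. Deposit everything identically. Sparse crossings on the supercoiled plasmid tell you to anticipate more clusters in nicked catenanes. Your ring sizes differ a little from the only geometry known to behave this way, so the nicked catenane is essential.

For the figure, tally crossing regions and branches, and report open, clustered, taut, bow-tie and unclassified fractions before any tracing filter. If your protein opens the plasmid while clustering the catenane, suspect relaxation. Use a chloroquine gel to distinguish nicking from altered linking number.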